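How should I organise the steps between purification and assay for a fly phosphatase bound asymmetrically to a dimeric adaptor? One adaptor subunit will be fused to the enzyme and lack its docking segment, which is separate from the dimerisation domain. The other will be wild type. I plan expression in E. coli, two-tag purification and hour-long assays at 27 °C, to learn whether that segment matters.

Most people would worry about native fly adaptor copurifying, but your bacterial host makes none.

I would think instead about the hours during which a detachable component sits in your finished preparation. Isolation doesn't halt change, and the longer you wait, the less of the original you may have. Cattle blood, for instance, loses viable neutrophils within hours even in the fridge.

You could be losing heterodimer. Docking contacts can stabilise a whole complex, so your deletion might free the wild-type subunit despite its intact dimerisation domain. Homodimers of that subunit could then activate the phosphatase and disguise a real defect. Whether your adaptor does this needs testing.

Run early and late second-column fractions on a gel, where excess unfused subunit in the late ones is a warning. Pool the early, balanced fractions, gel-filter cold and assay straight away. Above all, put mutant and wild type through size exclusion with multiangle light scattering at 27 °C, after an hour in assay buffer. Unless the mutant stays a single species of the correct mass, normal activity won't show that the segment is dispensable.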